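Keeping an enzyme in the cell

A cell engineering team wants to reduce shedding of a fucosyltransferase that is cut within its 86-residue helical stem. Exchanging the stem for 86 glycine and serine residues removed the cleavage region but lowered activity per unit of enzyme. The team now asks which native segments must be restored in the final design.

The replaced segment was a helix, which makes its flexible substitute potentially much too long despite the identical count. Possibly no native segment is needed for activity. Before restoring any, compare linkers of about 5, 46 and 86 residues with wild type, measuring cellular product and expression-normalized activity. The intermediate may succeed where both extremes fail, although this guideline has limited support and nearby sizes may need testing. Let the strongest variant determine whether native sequence is required. If it rescues fully, carry it forward, checking shedding, stability and assembly separately.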